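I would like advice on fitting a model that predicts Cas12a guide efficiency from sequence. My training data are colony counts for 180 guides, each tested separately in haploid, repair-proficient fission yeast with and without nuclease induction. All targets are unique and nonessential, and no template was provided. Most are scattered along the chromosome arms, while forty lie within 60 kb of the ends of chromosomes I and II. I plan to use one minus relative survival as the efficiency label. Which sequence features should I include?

Fix the labels before choosing features, because your forty terminal guides could cut perfectly and still score zero. After a dispensable end is severed, degradation can reach a repeat roughly 20 kb inward, where recombination provides a replacement end in nearly all cells. Your model would blame guide sequence for an effect of position.

For each target, ask whether an essential gene lies between it and the telomere. If none does, look inward as far as the first essential gene for repeats shared with chromosome ends. Withhold those guides from training. Fit on internal targets with essential genes on both sides and no nearby flanking direct repeats, after confirming that cutting tracks killing for a subset. Normalize each induced-to-uninduced colony ratio to a no-target control.

Rescue is established for very little of this terminal territory, so measure the withheld guides instead of assuming they work. Use qPCR across each target in the first hours of induction, relative to an uncut locus. Include some internal guides in that assay so that you can relate the two scales before merging labels.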